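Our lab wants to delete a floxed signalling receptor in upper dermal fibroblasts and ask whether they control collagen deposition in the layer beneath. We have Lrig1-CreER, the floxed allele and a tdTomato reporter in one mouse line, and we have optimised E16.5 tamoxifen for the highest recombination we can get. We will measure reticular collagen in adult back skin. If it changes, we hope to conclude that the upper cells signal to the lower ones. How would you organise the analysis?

Find out where Cre has acted before interpreting the collagen. Your argument requires reticular fibroblasts to keep the receptor, and maximising recombination puts that in doubt. With sparse induction, this driver marks mostly arrector pili and dermal papilla. With efficient induction, its territory includes papillary dermis, many dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. A deep phenotype could therefore come from deletion in the deep cells themselves.

I would work in this order.

1. Induce a pilot litter with your final protocol, including reporter mice with an intact receptor. These show the baseline territory, which the deletion might alter. Use uninduced animals to measure leak.
2. Collect skin at a matched age and hair cycle stage, preferably telogen. Current Lrig1 expression varies greatly over the cycle and cannot tell you which cells recombined in the embryo.
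3. Stain for PDGFRα and calculate, per animal and compartment, the proportion of PDGFRα+ cells that are tdTomato+. Score the sheath independently of fibroblasts between follicles, and distinguish mature adipocytes from adjacent stroma. Keep mice with reticular label in the analysis.
4. Characterise the deep red cells using Sca1. Dlk1 protein is lost by adulthood, and CD26 positivity would not prove an upper identity because most adult reticular fibroblasts express it.
5. Test receptor loss directly in reticular cells, since a reporter and a floxed gene can recombine at different rates.
6. Make the complementary deletion with Dlk1-CreER at E16.5, confirming that its label remains in the lower dermis. A similar collagen change would support a local role for the receptor.
7. Compare mutants with identically induced controls before suggesting that deletion moved any cells downward.

There is little evidence on how large the reticular fraction will be, so your pilot must supply it. If deletion there is appreciable, describe the result as an effect of receptor loss in Lrig1-traced cells. This cross alone would not establish signalling between layers.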